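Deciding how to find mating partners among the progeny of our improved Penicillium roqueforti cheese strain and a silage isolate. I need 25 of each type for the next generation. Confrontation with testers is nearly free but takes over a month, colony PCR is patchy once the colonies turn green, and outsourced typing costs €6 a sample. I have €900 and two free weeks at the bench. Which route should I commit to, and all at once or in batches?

I'd outsource the typing and send a first batch of 70 progeny, with both parents as controls. That costs €432 and leaves enough for 78 more samples. With 1:1 segregation, 70 results give you about a 99% chance of at least 25 of each type, compared with about 84% for 60 and only 11% for 50. Smaller batches would save perhaps €60 to €80, which isn't worth another round of shipping and waiting.

Treat 1:1 as unverified, though, especially if the cheese strain was improved by mutagenesis. Harmful mutations or rearrangements may kill some spores and leave one mating type scarce even with random picking. Your first batch will show whether that applies here. If the rarer type were only a quarter, you'd need about 130 progeny for a 95% chance of 25, which you can still afford.

Spend your bench time on the isolates. Purify about 140 from single spores, including slow germinators, store them all, and hold the extra 70 in reserve. Ask the provider now about turnaround, whether the price includes DNA extraction, and whether they detect both MAT1-1 and MAT1-2, so that a failed reaction can't be mistaken for a mating type. Repurify anything positive for both, as it is probably mixed.

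Parental conidia easily come along with ascospores, so check that you have real progeny, ideally with three or four unlinked markers that distinguish the parents. A strong excess of one type can be a warning of this. If the isolates are recombinant and the ratio is simply skewed, size one top-up batch by dividing your shortfall by the rarer type's observed frequency, then adding a generous margin.

Your own PCR is the better route if the provider takes more than about two weeks, or if you'll be typing every generation. The patchiness is most likely inhibition from the pigmented conidia, so subculture and sample white mycelium at about two days. Bead-beat a pinhead of it in 100 µl of TE, heat at 95°C for ten minutes, spin, and use 1 µl, both neat and diluted tenfold. Try the parents and a dozen progeny first, and carry on if about 90% give a clear result. If you have to supply DNA anyway, do this trial before paying.

I'd skip confrontation for typing, because it is slow and poor fertility in cheese lineages makes negatives ambiguous. Save it for checking that your chosen partners are fertile.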